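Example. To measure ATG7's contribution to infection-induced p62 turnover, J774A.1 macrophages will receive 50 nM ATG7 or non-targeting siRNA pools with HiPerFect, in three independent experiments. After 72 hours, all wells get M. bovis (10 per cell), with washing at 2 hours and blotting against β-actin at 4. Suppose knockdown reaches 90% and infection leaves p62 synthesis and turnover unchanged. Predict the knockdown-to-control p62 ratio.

Your knockdown has 72 hours to act, while the infection has only four. Basal autophagy continually removes p62, whose half-life is roughly several hours to a day. Even if ATG7 takes 24 to 48 hours to fall, p62 has another day or two to accumulate before any bacteria arrive.

As a rough illustration, if autophagy accounts for 75% of p62 removal and knockdown cuts that route by two thirds, total clearance halves and p62 approaches twice its control level. A complete block would approach fourfold. The non-targeting pool controls for transfection stress, but it cannot remove this on-target baseline shift.

ATG7 is catalytic, so the remaining 10% could sustain considerable autophagy. That would shrink the accumulation, but abolishing it would require basal flux to remain almost intact, which is less likely.

Expect a ratio above one, roughly 1.5 to 3, even though infection does nothing to p62. Because every well is infected, you could mistake this for ATG7-dependent, infection-induced turnover. Add time-matched uninfected wells for both siRNAs and compare the infected-to-uninfected change within each, ideally with and without bafilomycin. Under your assumption, the knockdown-to-control ratio will be equally elevated with or without bacteria.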